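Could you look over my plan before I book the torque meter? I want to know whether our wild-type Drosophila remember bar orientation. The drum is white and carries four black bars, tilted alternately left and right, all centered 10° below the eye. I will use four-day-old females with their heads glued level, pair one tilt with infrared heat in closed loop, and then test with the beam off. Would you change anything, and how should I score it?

Keep the layout and run it as planned. Low patterns are a concern on a black background, where flies can avoid heat during training yet show almost no memory until the patterns are raised 10–20° above the eye's equator. Your drum is white, so that advice does not carry over. On white, flies fixate best about 10–20° below eye level, and there is no clear evidence that elevation changes memory. Your bars also share one height, so there is no lower bar to attract the flies.

1. Record a pretest without heat to measure any spontaneous preference for one tilt.
2. Punish the left tilt in half the flies and the right tilt in the rest, so that a shared bias cancels.
3. Switch off the heat and calculate (safe time − punished time)/total time for each fly.
4. Average the two groups with equal weight and report a confidence interval, treating flies as the replicates.

A test score reliably above zero indicates orientation memory. Report training scores separately, since escaping ongoing heat requires no memory of the pattern.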